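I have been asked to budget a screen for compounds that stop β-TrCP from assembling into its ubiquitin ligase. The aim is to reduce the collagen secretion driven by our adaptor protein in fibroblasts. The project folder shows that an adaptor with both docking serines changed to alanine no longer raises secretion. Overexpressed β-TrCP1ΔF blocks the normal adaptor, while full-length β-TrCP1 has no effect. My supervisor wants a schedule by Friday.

The screen only makes sense if secretion needs the ligase, and so far I can only say that it needs the motif. The alanines destroy that site and ΔF covers it, so both could be excluding some other partner. Full-length receptor might simply let go too quickly to interfere.

My first milestone will therefore be fibroblasts lacking both β-TrCP1 and β-TrCP2, plus a line with receptor restored. In parental, knockout and restored cells, I will test normal adaptor, mutant adaptor and empty vector, dividing secretion by each line's vector value.

I will release the screening money if knockout brings the normal adaptor down to the mutant's level and add-back recovers it. If it still beats the mutant, the motif has a ligase-independent role that these compounds would probably miss.

I would not cancel on siRNA results, because residual receptor might sustain secretion. The precedent is thin and labs disagree: HIV-1 Vpu can counter tetherin after knockdown, yet lose nearly all its motif-dependent activity after knockout. Our own fibroblasts must decide this purchase.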